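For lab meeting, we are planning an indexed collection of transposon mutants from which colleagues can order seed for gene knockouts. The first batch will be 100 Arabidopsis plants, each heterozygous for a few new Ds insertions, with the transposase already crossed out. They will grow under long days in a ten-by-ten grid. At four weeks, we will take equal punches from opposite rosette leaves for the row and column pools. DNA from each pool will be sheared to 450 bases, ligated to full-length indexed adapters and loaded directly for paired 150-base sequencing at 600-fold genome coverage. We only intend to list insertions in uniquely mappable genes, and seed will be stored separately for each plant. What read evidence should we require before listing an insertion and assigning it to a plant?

The starting point is how much evidence a real insertion should leave. Each pool contains ten diploid plants, so a heterozygous insertion occupies one of 20 chromosome copies. Expected depth is 600/20 = 30 reads across each Ds junction in each of its two pools. Some will have overhangs too short to map, but pairs straddling the junction add support.

Could a convincing junction be somatic and therefore absent from the seed? That would matter with active transposase, but it has been crossed out, so the insertions should be inherited and present in both leaves. Ambiguous mapping is largely excluded by the restriction to uniquely mappable genes, and PCR jackpots cannot arise in unamplified libraries.

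Ligation chimeras remain possible, but they should join Ds to scattered positions. They would hardly reproduce both element ends at one site in two separate libraries.

Index hopping could copy a real junction into the wrong pool, particularly if free adapter remains. Even a 2% rate would misplace only 30 × 0.02 = 0.6 reads per junction across all other pools, far below a true signal.

Finally, related plants could share an insertion, as could carriers of the donor site. These would appear in extra rows or columns. Two rows and two columns give four candidate plants, so such cases cannot be assigned from the intersection alone.

The usual row-and-column rule therefore holds. List an insertion when exactly one row and one column each contain at least three independent, uniquely anchored fragments supporting each Ds end, with split reads agreeing on position and orientation, normally around an eight-base target duplication. Disregard isolated reads elsewhere, and withhold assignment when additional pools have substantial support. With high confidence, this should recover most eligible insertions and almost never name the wrong plant.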